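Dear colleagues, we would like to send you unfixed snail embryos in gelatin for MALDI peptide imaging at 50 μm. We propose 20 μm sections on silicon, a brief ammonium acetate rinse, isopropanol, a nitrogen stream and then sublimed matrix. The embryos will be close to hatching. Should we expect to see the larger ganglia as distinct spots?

Possibly, provided that their shapes survive preparation. Your protocol lets liquid evaporate from tender, unreinforced material, and such material can fissure, probably because each shrinking pocket of liquid draws on its surroundings. In an embryo, that could divide one ganglion into two apparent spots, or remove one that you would then call peptide-negative.

We can only suspect this for snails. Rinsed planarian sections, though, crack under nitrogen and in a desiccator alike, which matters at 50 μm. Supercritical CO₂ drying keeps that cracking low and their neuropeptides detectable and localized.

Please send spare embryos so that we can test neighbouring sections. We'll dry one your way, and transfer the other, wet with isopropanol, to the critical point dryer for a liquid CO₂ purge, 4 min above 1200 psi and 31 °C, and a slow, warm release. Cracking, peptide intensity and signal beyond the tissue should tell us which to use.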